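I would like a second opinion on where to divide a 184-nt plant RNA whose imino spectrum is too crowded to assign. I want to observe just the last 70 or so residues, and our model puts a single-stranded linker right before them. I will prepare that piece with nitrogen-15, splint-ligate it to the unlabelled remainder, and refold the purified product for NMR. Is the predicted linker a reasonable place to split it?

Yes, use the linker and adjust the exact site for good transcription and ligation. Modelled boundaries are risky when a fragment must fold alone, since severed strands can find new partners and losing one terminal residue can disrupt the core. Then you would scan lengths by imino spectra, even beyond failed constructs. Your ligation restores the entire chain before measurement, so no pairing partner is lost. Make sure the junction gains or loses no nucleotides, compare the product's imino spectrum with your existing one, and proceed.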